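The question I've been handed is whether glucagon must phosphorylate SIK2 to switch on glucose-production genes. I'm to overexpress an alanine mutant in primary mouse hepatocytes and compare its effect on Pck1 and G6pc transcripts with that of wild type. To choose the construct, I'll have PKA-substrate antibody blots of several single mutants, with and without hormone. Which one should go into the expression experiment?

Everything downstream depends on the mutant actually losing the phosphorylation I mean to test. In this system the antibody sees several sites, and glucagon still induces the band after any single substitution. Removing it takes three or four together. If I picked a single mutant and the genes responded normally, I might call phosphorylation dispensable while SIK2 was still being phosphorylated. Nor can I use the surviving bands to cross residues off.

So the construct has to come first. I'll map responsive sites by mass spectrometry of SIK2 with and without glucagon, then check them on endogenous protein using site-specific antibodies validated against alanine mutants. Ser587 needs care in interpretation, since its increase on overexpressed SIK2 isn't consistently seen on the endogenous protein.

Next I'll blot combinations alongside wild type and the singles, dividing phospho-signal by recovered SIK2 and subtracting each basal value. The combination whose induction falls to background is the one I'll take into the transcript measurements, with wild type and the single mutants as comparisons.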